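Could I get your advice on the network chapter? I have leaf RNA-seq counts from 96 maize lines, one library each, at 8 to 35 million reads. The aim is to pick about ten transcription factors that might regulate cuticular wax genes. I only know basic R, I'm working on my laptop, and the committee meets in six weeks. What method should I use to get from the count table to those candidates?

I'd use GENIE3 to rank transcription factors by how well they predict your known wax genes. It takes only a few lines of R, 96 lines is a reasonable sample, and restricting the targets keeps it manageable on a laptop.

1. In week one, collect 20 to 40 wax genes from the literature and MaizeGDB, including the biosynthetic glossy genes and KCS and CER homologues. Get transcription factors from Grassius or PlantTFDB, and make sure all IDs match your genome version.

2. Keep genes with at least 1 CPM in about 20 lines, then apply DESeq2's vst. This uses one scaling factor per sample, so genes whose counts aren't proportional to library size can still track it, creating or hiding correlations. Take the log of colSums of the filtered raw counts and calculate each vst gene's Spearman correlation with it. If about 95% fall within ±0.2, the scaling is adequate.

3. In week two, plot a PCA coloured by batch, sampling date and subpopulation. Remove clear technical effects with limma's removeBatchEffect, adding three to five genotype PCs as covariates if you have them. If many more genes failed the check above, add log library size too, even with a clean PCA, though this can remove any biology that tracks it. Watch leaf age especially, because wax expression changes strongly with development.

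4. In week three, run GENIE3 with transcription factors as regulators, wax genes as targets, the default 1,000 trees and a fixed seed. Rank factors by their summed weights, and use Spearman correlation to get the direction.

5. In week four, repeat on 20 to 50 random subsets of 80% of the lines, and favour factors that usually reach the top 20.

6. Choose ten using stability, expression in epidermis or expanding leaf, and homology to known regulators. Recovering FDL1 or Glossy3 would be reassuring, though they may be missed if they vary little among lines.

That leaves two weeks for writing, with a candidate table and a heatmap as your main results. Call them candidate regulators, since co-expression cannot establish regulation.

If GENIE3 gives you trouble, average the wax genes that correlate well with each other into a scaled score and rank factors by correlation with it. WGCNA is better if your committee expects genome-wide modules, but it needs more tuning and is less direct for choosing ten genes.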